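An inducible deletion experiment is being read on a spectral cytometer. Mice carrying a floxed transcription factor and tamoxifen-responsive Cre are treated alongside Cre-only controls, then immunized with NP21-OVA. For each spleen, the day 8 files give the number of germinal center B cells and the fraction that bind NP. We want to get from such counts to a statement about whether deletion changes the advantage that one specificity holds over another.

Let D and S be the frequencies of the normally dominant and subdominant specificities, and let R = D/S. The leader's share of these cells is p = R/(1 + R). Suppose, as a simple model, that deletion multiplies the leader's advantage by k. Its share becomes kR/(1 + kR), so a small effect changes p by approximately p(1 − p) ln k.

That change vanishes as p approaches one. Doubling R from 2 moves the share from 67% to 80%, whereas doubling it from 50 adds about one point. Taking the ratio cannot rescue the second case, because S lies near staining background. High avidity puts conjugates with about 17 or more NP in this regime, including in mixed chimeras. We must therefore reduce R experimentally.

1. Combine NP-OSu (100 mM in DMSO) with OVA (10 mg/mL in carbonate buffer, pH 8) at molar ratios of 1:1, 5:1 and 10:1 overnight at room temperature. Clear the precipitate and dialyze into PBS.
2. Calculate nominal loading as (A430/4230)/(A280/30590), seeking about 3 and 9.
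3. Pilot each batch in wild-type mice, injecting 100 µg intraperitoneally, 1:1 with alum. Retain two conjugates with opposite leaders and measurable minorities on day 8.
4. Give each to deleted and control groups. Within live B220+ Fas+ GL7+ cells, count NP-PE and fresh OVA tetramer binders, separating the tubes if both use PE.
5. Compare R per mouse, and report D, S, their sum and germinal center size.

The need for two conjugates also follows from the model. A simple preference for NP raises R when NP leads but lowers it when OVA leads. Stronger dominance raises both.

Check naive precursors, serum IgG1 against both targets and OVA epitope integrity by ELISA, then test B cell-specific deletion. Support for this approach comes from one gene at day 8, and R may reflect competition before germinal center entry.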